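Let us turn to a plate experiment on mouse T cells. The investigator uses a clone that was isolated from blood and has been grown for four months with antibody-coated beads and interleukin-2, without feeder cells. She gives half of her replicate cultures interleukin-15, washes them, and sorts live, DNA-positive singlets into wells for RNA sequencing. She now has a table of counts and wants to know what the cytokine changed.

You may remember that leukocytes sorted straight from mouse blood need special care. Some red cells and reticulocytes survive lysis and washing, and because they have no nucleus, they can travel through a DNA gate in the company of a white cell. A large minority of apparently good wells may then contain haemoglobin transcripts. In that setting, you score globin in each well and carry it into the model as a covariate.

Now ask what was in this investigator's tube. Her cells are a clone that has spent four months in culture without feeders. Any red cells from the original bleed disappeared long ago, and nothing has brought in new ones. A globin covariate would have no carryover to describe.

So she proceeds in the ordinary way. She removes wells with low depth, few genes or a high mitochondrial fraction, normalises the counts, and looks for plate effects. She then sums raw counts within each replicate culture, compares treated with untreated cultures, and controls the false discovery rate. The standard analysis answers her question.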